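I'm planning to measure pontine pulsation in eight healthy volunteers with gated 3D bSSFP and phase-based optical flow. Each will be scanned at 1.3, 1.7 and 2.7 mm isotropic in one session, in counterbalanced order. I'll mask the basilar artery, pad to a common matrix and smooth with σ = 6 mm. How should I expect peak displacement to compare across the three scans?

Physiological drift during the session is the familiar concern, but counterbalancing spreads it across your scans.

More important is that you are changing what each voxel contains while estimating motion from its intensity. Averaging need not weaken such an estimate, because brightness swings in a mixture may be taken for displacement. Your largest voxels will combine the most pons with cisternal fluid, and could suggest livelier tissue than is there.

Expect 1.3 and 1.7 mm to agree, and 2.7 mm probably to read higher. Past about 1.8 mm, this method can inflate displacement despite equal matrix size and physical smoothing. That is a qualitative observation, tentatively attributed to partial volume, so I can't give you a percentage.

Make 1.3 or 1.7 mm your primary measurement for everyone. Repeat that scan within the session, and compare the differences between resolutions with its variability. If 2.7 mm shows an excess beyond that, report it as suspected bias and don't pool it with the others.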